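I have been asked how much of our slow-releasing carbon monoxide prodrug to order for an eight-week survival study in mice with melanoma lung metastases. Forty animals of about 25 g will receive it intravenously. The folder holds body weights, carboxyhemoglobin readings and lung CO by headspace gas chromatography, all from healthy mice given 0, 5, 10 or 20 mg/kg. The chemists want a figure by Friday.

The order depends on the regimen, which this folder cannot settle. I could take the first dose that raises lung CO, but untreated lung already holds roughly 9 pmol/mg, with enough scatter to hide an effective addition. I might buy several times too much and overdose the mice.

I will order for a pilot first. It needs about six tumor-bearing mice per group for three weeks, with each tolerated dose matched to its CO-depleted product. Split and single weekly doses will run concurrently at equal totals.

I will image weekly and fit log(signal) = a + b×day + c×treatment + d×day×treatment by generalized estimating equations, clustered by mouse. My rule, fixed today, advances the lowest tolerated dose whose 95% interval for d lies below zero and whose effect matters, say −0.04 per day or better. Histology should agree.

The main order is then 40 mice × 0.025 kg × 8 weeks × the weekly mg/kg, plus handling losses. If 5 mg/kg three times weekly wins, that is 120 mg before losses. Friday's figure will be provisional.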